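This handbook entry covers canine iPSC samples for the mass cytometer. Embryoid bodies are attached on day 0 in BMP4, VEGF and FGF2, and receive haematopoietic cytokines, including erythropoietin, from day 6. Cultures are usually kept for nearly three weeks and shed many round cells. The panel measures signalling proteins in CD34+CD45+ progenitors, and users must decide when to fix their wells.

1. Fix the main sample on day 7. Double-positive cells are most evident on days 6–7, as round cells first appear and the cytokines have barely been added.
2. Fix sister wells daily on days 5–9. The timing rests on one protocol and apparently one line, so confirm yours.
3. Add wells if you need more events. These apparently primitive progenitors can vanish by day 9, so the crowded later cultures supply mostly erythroid cells, and no gating can recover the missing population.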